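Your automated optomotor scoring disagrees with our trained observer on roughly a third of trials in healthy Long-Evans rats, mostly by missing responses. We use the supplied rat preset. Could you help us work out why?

My best bet is that the tracker loses the head, because the dark hood and white body confuse segmentation. Replay twenty missed trials with the tracking overlay and check these in order:

1. If the head marker jumps or sits on the shoulders, adjust the threshold and body size, and try a floor contrasting with both coat colors.
2. If it follows faithfully, the preset is probably rejecting brief or slow pursuits. Relax the duration and velocity criteria.
3. If misses coincide with walking or grooming, present gratings only once the rat settles.

If nothing stands out, have your observer rescore blind, including stationary grating trials, since people overcall too. Validate changes on fresh videos, checking false positives as well. Should tracking remain poor, use DeepLabCut or blinded manual scoring.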